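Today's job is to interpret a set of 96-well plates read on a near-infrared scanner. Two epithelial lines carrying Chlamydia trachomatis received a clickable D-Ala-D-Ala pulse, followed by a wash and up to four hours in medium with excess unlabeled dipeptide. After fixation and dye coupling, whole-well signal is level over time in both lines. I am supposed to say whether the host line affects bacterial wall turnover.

Two level traces cannot settle this. Probe held inside the cells may keep replenishing the wall despite the competitor, so quite different turnover rates could both look like zero.

I need new plates with incorporation switched off. For each line, I'll first verify that 125 µM MP265, a reversible MreB inhibitor, prevents labeling when added with the probe. Then I'll chase with MP265, vehicle or competitor, fixing at 0, 5, 15, 30, 45 and 60 minutes and hourly afterward. Early points matter, since most label could vanish within half an hour.

Extra wells will have the drug washed out at one hour and get 30 or 60 minutes in probe-free medium. If they brighten again, an internal supply is feeding the wall.

Fitting background-subtracted signal from blocked wells to A·exp(−kt) + C gives each line's half-life as ln(2)/k. Lost cells would also dim a well, so I need a bacterial counterstain, a viability assay and a repeat with a second inhibitor. The comparison will describe loss during synthesis arrest, which may differ from untreated turnover.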